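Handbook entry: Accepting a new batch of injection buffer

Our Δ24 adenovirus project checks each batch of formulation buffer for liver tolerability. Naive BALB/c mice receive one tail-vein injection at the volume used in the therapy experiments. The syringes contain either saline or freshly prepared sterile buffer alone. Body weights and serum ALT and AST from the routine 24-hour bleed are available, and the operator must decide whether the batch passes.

Mice given intravenous Δ24 virus need sampling near 12 hours and at 48–72 hours, because capsid-associated Kupffer cell death and injury linked to viral gene expression occur at different times. These animals received neither capsids nor viral genes, so use the routine bleed.

1. Inspect the serum for hemolysis, because damaged red cells can inflate AST.
2. Confirm that analyzer controls passed and saline values fit the colony's reference range, so that the comparison has a sound baseline.
3. Compare buffer with saline, reporting each enzyme difference with its confidence interval. Use the preset acceptance limits, since a nonsignificant difference alone does not show equivalence.
4. Review weights and cage observations, because enzymes do not capture every adverse effect.
5. Accept the batch if these checks pass. Extra bleeding aimed at viral injury would burden the mice for no benefit.
6. Record that approval covers the buffer only. Once virus is added, injury patterns differ among laboratories, so users should verify early and late sampling times in a pilot with their own vector and strain.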